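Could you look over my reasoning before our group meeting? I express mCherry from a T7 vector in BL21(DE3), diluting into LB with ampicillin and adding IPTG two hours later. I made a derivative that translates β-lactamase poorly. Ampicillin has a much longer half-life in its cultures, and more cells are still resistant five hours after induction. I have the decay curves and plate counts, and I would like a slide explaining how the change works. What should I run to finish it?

The experiment you most need is both plasmids induced with no ampicillin. Your curves invite the explanation that selection lasted longer, but your change also reduced how much marker protein each carrier makes. In cultures like yours, the retention advantage can be just as large without any drug. More ampicillin replicates cannot reveal that.

1. Set up eight conditions in replicate: parent and derivative, with and without ampicillin, with and without IPTG. Wash the inocula to limit carryover. The uninduced flasks tell you whether expression drives the loss.

2. Sample when you add IPTG, every two or three hours afterward, and the next morning. Plasmid-free cells may overrun both strains overnight and conceal an earlier difference.

3. Plate on plain and selective agar, and divide the selective count by the plain count, correcting for dilution. First confirm that your plates kill the empty host and recover each construct fully. Your derivative may need 20 µg/mL, because 100 µg/mL can kill its carriers.

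4. At each time, calculate derivative retention minus parent retention, separately for the two media. If the gains are similar, longer selection is not the explanation. If the gain falls or disappears without ampicillin, selection has a role.

5. Measure when the drug drops below the host's minimum inhibitory concentration. Extrapolating your half-lives could err in either direction. Because you induce at two hours, much of your production period may be unselected in both strains.

For now, put drug stability on the slide as a separate finding and name lower marker burden as the leading hypothesis. Do not discount it just because mCherry seems far more expensive to make. If the gain survives the control, you can call it independent of selection, although burden remains an inference and growth rates may look identical. Expect loss to be delayed only, and measure yield before claiming any improvement in it.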